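An uncoupling mutation is supposed to provide a receptor that cannot signal. I've been reading that an adrenaline receptor altered this way still produces a sizeable calcium response when overexpressed. Probably the few copies reaching the surface suffice, once the cell has amplified their output.

My other reading was on irradiated soil, used as a sterile home for test bacteria. Hardy natives can outlast the dose, and a handful multiplying after rewetting could inflate the final colony count. Each treatment leaves a little behind, in circumstances where a little can become a lot.

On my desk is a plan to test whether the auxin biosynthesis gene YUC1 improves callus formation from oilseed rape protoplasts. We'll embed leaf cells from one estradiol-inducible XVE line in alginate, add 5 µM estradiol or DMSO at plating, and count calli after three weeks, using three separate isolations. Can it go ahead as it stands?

Our only negative is something assumed inactive, and it feeds a response that could magnify any remainder. The uninduced construct is my mutant receptor or irradiated soil. Stray transcripts are the survivors, and auxin-driven proliferation could turn them into visible colonies. If so, the DMSO count will be high and we'll underrate the gene. In Arabidopsis, uninduced YUC1 can leak enough to increase callus. For rape I can only suspect it.

Unlike soil, the line can't be given a harsher treatment to finish the job, so I need its wild-type parent before we start. I'll plate both equally and compare them untreated and at 0, 0.1, 1 and 5 µM estradiol in 0.1% DMSO. RT-qPCR should show whether uninduced cells express the transgene, and a second line would help exclude an insertion effect. Arabidopsis can also respond better to induction just before division than at plating. I'll find when our cells first divide and run the whole genotype comparison at both times.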